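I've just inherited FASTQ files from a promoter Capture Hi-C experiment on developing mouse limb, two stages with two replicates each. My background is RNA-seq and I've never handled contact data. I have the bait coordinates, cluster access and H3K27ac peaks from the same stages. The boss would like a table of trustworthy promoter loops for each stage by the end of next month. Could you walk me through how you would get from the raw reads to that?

I'd use HiCUP to process the reads and CHiCAGO to call loops, which fits comfortably within your deadline. Unlike RNA-seq counts, contacts must be judged against a background that falls steeply with distance, and CHiCAGO models this.

1. Confirm the restriction enzyme and the genome build of the baits and peaks. Digest that genome with hicup_digester and check that the baits land on promoter fragments.
2. Run FastQC, then HiCUP on each replicate, merging lanes before deduplication. Take a million pairs through first to catch configuration errors.
3. Check quality. Roughly, you want over half of mapped pairs valid, over 60% of those in cis, and over half touching a bait. Tens of millions of unique captured pairs per replicate is workable.
4. Build the rmap, baitmap and design files, then convert the BAMs with bam2chicago.sh from chicagoTools. Defaults suit HindIII. For DpnII or MboI, use the published four-cutter settings and consider 5 kb bins.
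5. Run each replicate alone and compare bait profiles, then run each stage with its two replicates as separate inputs to one joint run. Low exact overlap between replicate call lists is normal because sparse counts often shift a peak by several fragments. Agreement varies between callers and labs, so measure the distance from each call to the same bait's nearest call in the other replicate. Choose a matching tolerance from those distances, starting at 20 kb, and report both exact and tolerant agreement.
6. Keep cis contacts with a joint score of at least 5. For a high-confidence tier, I'd also require reads and a score of at least 3 in each replicate within that tolerance. This supports a contacted region but is too coarse to pinpoint an enhancer. Flag bait-to-bait contacts and those beyond 1 Mb.
7. Test H3K27ac enrichment against distance-matched controls with peakEnrichment4Features. Annotate with the peaks rather than filtering on them, since real loops can lack acetylation. Inspect Shh with the ZRS and the Hoxd contacts as positive controls.

Give your boss one row per contact, with gene, both coordinates, distance, replicate counts, scores, tier and peak overlap. If one replicate is poor, report that stage as provisional.

A loop called at only one stage isn't necessarily stage-specific. For that claim use Chicdiff, which builds on DESeq2 and will feel familiar.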